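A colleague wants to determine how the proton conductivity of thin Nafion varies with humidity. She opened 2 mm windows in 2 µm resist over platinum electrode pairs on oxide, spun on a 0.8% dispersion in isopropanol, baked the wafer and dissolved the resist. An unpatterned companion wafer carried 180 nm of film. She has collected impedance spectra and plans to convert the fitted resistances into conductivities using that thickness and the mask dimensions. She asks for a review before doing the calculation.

Resistances like these come from whatever Nafion remains between the electrodes after stripping. Conductivity is L/(Rwt), where L is the electrode gap, R the resistance, w the film width and t its thickness. Her calculation therefore assumes intact, separate pads as thick as the companion film.

The resist height puts that in doubt. Her dispersion contains roughly 0.3% solids by volume, so the equivalent wet layer was 180 nm divided by 0.003, about 60 µm. A 2 µm step plausibly remained covered until the polymer could barely flow. The resulting sheet could tear during liftoff, and missing material would be read as low conductivity.

She should examine the existing pads, which may be usable if they are whole and their dimensions are measured. For the next batch, I recommend the following.

1. Raise the resist to 15–20 µm, using AZ 4620 or similar. This is the main change, because deep wells help each pad dry apart from the surrounding coating.
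2. Prepare the dispersion from one part 5% Nafion and five parts isopropanol.
3. Coat at 750–1000 rpm, stopping after 3–10 seconds.
4. Hold at 120 °C in a convection oven for 20 minutes.
5. On a coupon bearing the smallest pads, find a solvent, soak and agitation that clear the baked resist.
6. Record lost and bridged pads, and scan the edges for rims. Address bridging by depositing less before reducing the resist height.
7. Process the devices, repeat the spectra, and calculate conductivity from the width and thickness of the actual pads. Wells may retain extra dispersion, so using the companion wafer's thickness could inflate the answer.

The preference for thick resist comes from one laboratory's process experience with features of a millimetre or more. It does not establish that her first batch failed. Microscopy and profilometry will show whether the geometry in her formula matches the chip.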